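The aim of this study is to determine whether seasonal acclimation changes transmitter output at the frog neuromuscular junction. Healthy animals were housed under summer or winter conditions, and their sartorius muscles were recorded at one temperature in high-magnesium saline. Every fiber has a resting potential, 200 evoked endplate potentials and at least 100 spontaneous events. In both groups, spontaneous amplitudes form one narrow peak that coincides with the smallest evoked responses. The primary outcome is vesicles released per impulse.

Quantal size, q, will be each fiber's mean spontaneous amplitude. A separate estimate from evoked responses in reduced calcium is needed when spontaneous events may contain several vesicles, as at hyperexcitable terminals. Here they already match the smallest evoked responses, so no further recordings are planned. Quantal content will be calculated as m = V/[q(1 − V/D)], where V is the mean evoked amplitude, counting failures as zero, and D is reversal potential minus resting potential. Fiber values will be averaged within each frog before the acclimation groups are compared.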